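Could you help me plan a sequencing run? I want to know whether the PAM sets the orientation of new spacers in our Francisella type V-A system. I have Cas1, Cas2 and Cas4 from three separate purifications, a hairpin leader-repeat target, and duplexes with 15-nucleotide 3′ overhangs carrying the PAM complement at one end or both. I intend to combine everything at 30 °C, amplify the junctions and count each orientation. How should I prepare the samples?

Change the order of addition before you make libraries. Your overhangs need trimming, and separately purified Cas1 can shut off this Cas4. A single mix may leave you sequencing little but amplification background.

1. Prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.
2. Treat 10 nM labelled duplex with about 5 µM Cas4 alone for 30 minutes at 18 °C. Adjust dose and time for each duplex until shortened DNA persists, since free Cas4 can destroy it.
3. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM target for 30 minutes at 30 °C.
4. Stop with EDTA and proteinase K, and confirm integration by denaturing PAGE before amplifying.

Carry simultaneous and no-Cas4 reactions through as comparisons. Read the junctions for PAM removal as well as orientation, because products made this way remain uncharacterised. If you find a bias, check it with a co-expressed, co-purified complex, which can integrate untrimmed DNA without pretreatment.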